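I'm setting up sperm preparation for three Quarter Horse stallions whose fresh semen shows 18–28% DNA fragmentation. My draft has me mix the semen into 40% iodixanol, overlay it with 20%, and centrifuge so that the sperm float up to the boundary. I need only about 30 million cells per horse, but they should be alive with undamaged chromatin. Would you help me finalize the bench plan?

Your tube has no step between 20% and 40%. Dead and fragmented sperm also rise out of 40%, so they would join the healthy cells. The dividing density is about 1.163 g/ml, or 30% iodixanol.

Load at that density by combining equal volumes of extended semen and 60% stock. Put 2 ml over a 2 ml cushion of 40%, and cover with 2 ml of 20%. After 20 minutes at 1,000 × g, remove the surface material and aspirate the 20%/30% boundary. Few stallions have been tested this way, so confirm for each horse that damage collects on the cushion.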